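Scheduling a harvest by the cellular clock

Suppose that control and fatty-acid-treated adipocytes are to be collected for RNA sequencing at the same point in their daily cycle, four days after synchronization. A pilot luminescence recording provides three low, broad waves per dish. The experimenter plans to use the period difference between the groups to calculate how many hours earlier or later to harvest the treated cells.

Any period error accumulates over four cycles, and here even the sign may be wrong. When weak waves change shape, different estimators can give opposite, statistically significant answers.

Before scheduling, derive five periods from each detrended trace, using a damped cosine and the average intervals between peaks, troughs, ascending mean-crossings, and descending mean-crossings. Test the treatment separately for each, correcting for five comparisons. If the directions match, carry their whole range into the schedule. If significant differences conflict, the period change is unresolved and justifies no offset, so sample both groups across a full cycle.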